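Seeing yeast brighten after mating pheromone, a hasty reader would declare the reporter's promoter induced. Yet pheromone can raise reporter protein per cell even from promoters that it does not regulate, by an unknown mechanism. The general problem is that a treatment can act on the making of a signal as well as on its subject.

**Exercise**

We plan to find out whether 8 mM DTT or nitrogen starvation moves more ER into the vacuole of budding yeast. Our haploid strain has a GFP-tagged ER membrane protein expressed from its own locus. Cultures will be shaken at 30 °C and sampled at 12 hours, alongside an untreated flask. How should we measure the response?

**Solution**

Any readout that the treated cells must manufacture is open to the same interference. The customary free GFP blot needs vacuolar proteolysis, much as the promoter assay needs protein accumulation. Here, however, the error runs downward: 8 mM DTT blocks vacuolar protease activity in this species, so DTT could rank second even if it delivered more ER. Counting cargo-filled autophagosomes, useful in fission yeast, would also mislead, because here DTT-induced ER whorls bypass them.

Use imaging, since GFP fluoresces whether cut or not. Mark the vacuole with Cpy1-mCherry, divide background-corrected vacuolar GFP by whole-cell GFP, and subtract the untreated value. This ratio is unvalidated and sensitive to vacuolar pH, so check a close ranking by electron microscopy.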